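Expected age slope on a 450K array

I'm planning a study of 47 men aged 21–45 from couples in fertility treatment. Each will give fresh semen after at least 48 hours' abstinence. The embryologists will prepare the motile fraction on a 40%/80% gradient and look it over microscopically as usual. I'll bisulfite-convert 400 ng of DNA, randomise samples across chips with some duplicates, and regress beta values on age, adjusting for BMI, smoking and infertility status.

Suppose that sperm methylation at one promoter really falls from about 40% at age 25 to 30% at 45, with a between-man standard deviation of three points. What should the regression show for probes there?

Your comparison is between older and younger men, so the question is what else changes with age and would fail to cancel. Somatic DNA is one candidate, since leukocytes are diploid and can be methylated very differently from sperm. However, even if they were completely unmethylated here, turning 40% into 30% would require them to supply a quarter of the DNA in older men and almost none in younger men. After a gradient and microscopy, a few percent at most is more plausible. That would shift values by a point or two, and mostly add scatter unless it tracked age.

The array's scale error also won't fully cancel. Randomisation separates chip effects from age, and a constant offset disappears into the intercept, but compression of beta values shrinks a slope. At 30–40% methylation, this should be modest.

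You should therefore see a negative slope of about 0.005 beta units per year, or ten points over twenty years, perhaps slightly less. With an age standard deviation of six to seven years, the standard error is roughly 0.0007, giving a t statistic near −7. Technical noise and covariates will weaken that somewhat, but well-behaved probes should show a clear decline and will probably survive array-wide false discovery correction.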